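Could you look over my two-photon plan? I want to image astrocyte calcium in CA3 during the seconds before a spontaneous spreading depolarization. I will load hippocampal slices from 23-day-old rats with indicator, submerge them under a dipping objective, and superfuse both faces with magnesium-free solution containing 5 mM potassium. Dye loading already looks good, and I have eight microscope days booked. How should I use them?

Switch to mice before using those days. Your objective requires submersion, and submerged rat slices in this solution mostly give seizure-like events, with little or no spreading depolarization (SD). Youth and two-sided flow do not overcome that.

Keep your chamber, because roughly four in five mouse slices give SD with both faces superfused, against one in five with top flow alone. Run 350 μm horizontal slices at 32°C and 5–7 mL/min for a full hour, confirming SD with a CA3 DC electrode. These rates rest on limited evidence, so spend day one checking your yield.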